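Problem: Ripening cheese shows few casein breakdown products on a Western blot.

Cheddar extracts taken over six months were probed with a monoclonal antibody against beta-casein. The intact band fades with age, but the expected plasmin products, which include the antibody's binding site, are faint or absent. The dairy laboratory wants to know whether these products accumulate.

Fragments carrying the same epitope can blot with very different efficiencies, so a faint product may be abundant. Evidence for this is limited, so test your antibody. Digest purified beta-casein with plasmin, run identical loads for Coomassie staining and blotting, and confirm by mass spectrometry which products retain the epitope. Any that stain clearly but blot weakly need another antibody or targeted mass spectrometry. Before reporting a product absent, spike the digest into denatured cheese extract and confirm that a meaningful amount of that particular product is visible.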